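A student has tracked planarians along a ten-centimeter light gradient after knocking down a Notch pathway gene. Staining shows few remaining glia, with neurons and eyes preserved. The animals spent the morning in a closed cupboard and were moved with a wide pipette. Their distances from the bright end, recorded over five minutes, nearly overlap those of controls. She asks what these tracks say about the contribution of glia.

The morning in the cupboard means these worms were rested. If glia clear the products of neural activity, which is plausible but unproven, their absence should matter most after sustained activity. Resting tracks would therefore understate it.

So supply that activity with 20 minutes of shaking under direct light, at an intensity spare controls tolerate, and track both groups beforehand and immediately afterward. Subtracting baselines removes resting differences, and subtracting the control change removes shared handling effects. This gives (knockdown after − knockdown before) − (control after − control before). Negative values indicate impairment revealed by stimulation.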